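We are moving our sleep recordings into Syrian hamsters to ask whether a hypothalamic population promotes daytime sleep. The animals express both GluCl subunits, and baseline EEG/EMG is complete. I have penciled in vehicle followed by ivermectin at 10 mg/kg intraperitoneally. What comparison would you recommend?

The usual within-animal comparison mixes silencing with ivermectin's own action. In mice, 10 mg/kg alone can increase waking and suppress NREM and REM sleep. Limited evidence favors 5 mg/kg, with 2.5 mg/kg apparently too low, but hamsters need their own validation.

Find a dose that leaves sleep unchanged in surgically matched β-only hamsters, with confidence intervals excluding meaningful shifts, and confirm that it silences two-subunit cells. Then give both groups vehicle followed by ivermectin. Subtract the controls' change from the two-subunit change, and test the group × treatment interaction.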